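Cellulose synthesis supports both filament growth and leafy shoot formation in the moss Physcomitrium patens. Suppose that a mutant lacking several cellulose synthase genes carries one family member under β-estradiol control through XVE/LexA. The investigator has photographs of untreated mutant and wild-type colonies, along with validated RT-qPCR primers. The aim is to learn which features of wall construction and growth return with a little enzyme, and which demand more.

The customary tenfold dilution series can skip every intermediate state, because rescue may unfold entirely below 1 nM, with twofold steps separating phenotypes. Start instead with 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM estradiol, plus 1 µM. These doses rest on limited evidence, and some lines need far more, so examine 1 µM before declaring a plateau or failure. If it adds expression or rescue, titrate between 1 nM and 1 µM. Assign thresholds by phenotype, since RT-qPCR may not distinguish low doses and expression may plateau below the wild-type family total.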